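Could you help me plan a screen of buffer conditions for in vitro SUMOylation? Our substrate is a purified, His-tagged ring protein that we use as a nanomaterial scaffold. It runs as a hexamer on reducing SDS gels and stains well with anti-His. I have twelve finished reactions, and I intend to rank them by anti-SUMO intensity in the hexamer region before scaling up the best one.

Take the rings apart before ranking anything. A hexamer that withstands SDS may hide attached SUMO from antibodies despite good His staining, so your best reaction could look poor. How often this happens is unknown, so check it on your scaffold.

1. Stop the reactions with NEM. Capture the scaffold from one, wash it and make five equal portions, preparing one as usual.
2. Incubate the other four in 2× loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. Explore 5, 15, 30 and 60 minutes at 95°C, or use less heat for longer if it aggregates.
3. Using anti-His, select the mildest condition giving almost complete conversion. This matters most: monomer must accumulate as hexamer declines, or you may simply be losing material.
4. Treat all twelve that way and probe for His and SUMO beside intact references.

Compare bands recognized by both antibodies, shifted roughly 15–20 kDa per SUMO from the monomer. Include a known conjugate, and verify the winner with SUMO protease.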